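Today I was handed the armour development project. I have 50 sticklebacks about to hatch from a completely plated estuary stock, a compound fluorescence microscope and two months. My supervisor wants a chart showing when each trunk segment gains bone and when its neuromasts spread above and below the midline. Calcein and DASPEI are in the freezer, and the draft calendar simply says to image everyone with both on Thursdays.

I need a dark patch of skin to mean the same thing in week eight as in week one. That calendar cannot promise this, because DASPEI reportedly becomes unreliable when the same fish is restained. I could overlook new neuromasts, or mistake dye failure for the normal disappearance of a plate's original one.

Calcein tolerates weekly use, so ten individually housed fish will provide plate histories. They get 0.2% calcein for 10 minutes, two washes and light anaesthesia for imaging, with no DASPEI.

The remaining forty supply five newcomers a week. Each gets calcein on Tuesday and 0.025% DASPEI for 15 minutes on Thursday, then leaves the experiment after rinsing and imaging. For every segment I will record any calcification and whether neuromasts are absent, on the midline only, or off it. I will stage by plate count, since length at plate onset varies.

Other labs' experience is mixed, so this precaution may prove unnecessary here. Before attempting individual neuromast histories, I must compare restained fish with first-time siblings of matching stage throughout the calendar.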